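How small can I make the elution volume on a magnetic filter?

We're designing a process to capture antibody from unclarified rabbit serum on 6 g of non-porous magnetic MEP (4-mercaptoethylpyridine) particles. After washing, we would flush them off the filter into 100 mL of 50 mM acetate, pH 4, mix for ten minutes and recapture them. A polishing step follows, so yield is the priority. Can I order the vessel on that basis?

Allow for 300 mL per elution, and for a stronger buffer. Your design puts the particles at 60 mg/mL, where even 0.5 M acetate leaves about half the antibody behind in one pass. At 20 mg/mL, expect 0.5 M to release roughly three-quarters, against less than a fifth for 50 mM. The price is purity of about 75% instead of over 90%.

Not every lab sees the same behaviour, so confirm this before ordering. Shake matching portions of loaded particles at 20 mg/mL for ten minutes in each strength at pH 4. Make the 0.5 M buffer from roughly 0.42 M acetic acid and 0.08 M sodium acetate, then adjust the pH. Measure purity, eluate pH and antibody, using a specific assay because extra albumin comes off too. Assay a second elution as well, since the usual two-pass total of about 90% applies to clarified feed on a rack.

Keep 50 mM if it meets your target. Otherwise, size the equipment for two 300 mL elutions with 0.5 M acetate.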